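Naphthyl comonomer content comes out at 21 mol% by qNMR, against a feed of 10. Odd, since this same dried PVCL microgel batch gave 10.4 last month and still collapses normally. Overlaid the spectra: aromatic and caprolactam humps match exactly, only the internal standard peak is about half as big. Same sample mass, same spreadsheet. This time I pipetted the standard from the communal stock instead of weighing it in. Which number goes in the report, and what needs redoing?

Report 10.4 mol%. The aromatic to caprolactam ratio hasn't changed, so neither has the composition. Half the expected standard doubles the result, which points to a weak stock or a pipetting error. The batch needs no remaking.

- Recalculate both spectra from the polymer integrals alone, allowing for backbone overlap. Both should give about 10.
- Check the stock's label and your pipetted volume against the amount the spreadsheet assumes, which may still be last month's weighed mass.
- If that doesn't explain it, assay the stock against a weighed second standard, and warn its other users meanwhile.

If the report needs an absolute replicate, rerun one tube with the standard weighed in.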